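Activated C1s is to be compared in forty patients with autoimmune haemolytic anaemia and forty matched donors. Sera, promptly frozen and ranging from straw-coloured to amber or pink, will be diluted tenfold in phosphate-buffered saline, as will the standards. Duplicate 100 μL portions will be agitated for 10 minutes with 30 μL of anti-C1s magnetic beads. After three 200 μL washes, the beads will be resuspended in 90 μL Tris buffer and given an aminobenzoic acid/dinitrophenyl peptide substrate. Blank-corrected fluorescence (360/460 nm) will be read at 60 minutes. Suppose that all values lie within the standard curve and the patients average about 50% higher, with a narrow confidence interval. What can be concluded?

Let's begin with the colours, because haemolysis means that the amber and pink sera probably cluster among the patients. Bilirubin and haemoglobin absorb in the region where we excite and read, and lipid scatters light, so we could have an optical bias that follows diagnosis.

For that to matter, though, the material has to reach the reading well. We dilute tenfold, capture the enzyme and wash three times before adding substrate. If we leave roughly 10 μL behind at each step, each wash dilutes the remainder about twentyfold, or some 8,000-fold over three washes, on top of the initial dilution. That leaves far too little pigment to shift the signal by half. A little might stick to the beads, but absorption would lower the patients' fluorescence, whereas we see an increase. Interference during capture is also unlikely to be large at this dilution, and would more naturally reduce recovery.

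Next we can ask when the C1s became active. Complement can activate while blood clots, particularly if a sample containing cold agglutinins is allowed to cool. Prompt freezing limits later changes, and C1 inhibitor restrains activation in both groups. To explain the whole difference, we would need substantial extra activation in the patients' tubes, and nothing described suggests cold or unequal processing. It remains a reason to check warm separation for any cold agglutinin cases, and to avoid treating serum values as exact circulating concentrations.

With all readings inside the standard curve and a narrow interval, we can conclude that the patients' sera contain about 50% more capturable, active C1s on average than the matched donors' sera. That fits increased classical pathway activation, and sample colour is not a credible explanation. It does not establish that every patient has raised activity or that C1s causes their haemolysis.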